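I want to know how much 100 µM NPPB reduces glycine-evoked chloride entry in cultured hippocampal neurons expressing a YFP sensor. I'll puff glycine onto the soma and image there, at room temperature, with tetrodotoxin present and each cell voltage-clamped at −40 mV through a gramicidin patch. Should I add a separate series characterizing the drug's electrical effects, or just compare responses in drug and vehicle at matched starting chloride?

Best answer: Just compare drug with vehicle.

You are measuring a contribution by subtracting what survives a blocker, and that can mislead whenever the blocker also shifts a second process affecting the readout. In chloride imaging, the candidate is membrane potential. NPPB can depolarize a neuron and raise its chloride, probably by increasing the inward drive through routes that remain open.

For that to happen, though, the voltage must be free to move. Yours is held at −40 mV, and you are stimulating and imaging at the soma, where the clamp works best. The amplifier offsets any current that would have depolarized the cell. With starting chloride matched too, both responses begin with the same driving force.

Let the ratio settle for three to four minutes in NPPB, measure each peak from its own baseline, and report the percentage reduction.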